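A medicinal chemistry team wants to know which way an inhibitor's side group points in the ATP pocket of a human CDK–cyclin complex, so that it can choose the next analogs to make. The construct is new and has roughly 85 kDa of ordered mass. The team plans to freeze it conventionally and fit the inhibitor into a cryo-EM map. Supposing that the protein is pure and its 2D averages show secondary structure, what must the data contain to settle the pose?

Most people would collect as many particles as possible and trust the overall resolution. To see why that can fail, consider what one image measures.

An image is approximately a projection, so its Fourier transform samples a central plane perpendicular to the viewing direction **v**. It measures only those spatial frequencies **k** for which **k** · **v** = 0. If every view lies near one direction, frequencies along that direction go unmeasured. Repeating those views reduces noise but leaves the gap, so density stretches and the side group can be misplaced. A sharp 2D average vouches for only one plane.

Such extreme bias is known in one small CDK–cyclin complex, making it a risk here. Therefore refine at least 500 movies in 3D first, and inspect viewing angles and directional Fourier shell correlation.

If gaps appear, freeze matched grids with and without 200 µM of the published 21-residue "cryo-peptide", whose own contribution remains unproven. Compare at equal particle numbers. Detergent, support films and tilting are equally legitimate. Fit the inhibitor only once coverage is adequate, and if you used peptide, check whether it could account for unexplained density.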